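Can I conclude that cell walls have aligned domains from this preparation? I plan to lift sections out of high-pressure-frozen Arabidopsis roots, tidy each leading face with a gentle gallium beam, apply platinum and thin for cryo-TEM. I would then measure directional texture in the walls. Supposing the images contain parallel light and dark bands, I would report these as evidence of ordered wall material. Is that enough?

No. Milling streaks, called curtains, can mimic those bands, and gentle polishing with the top bare doesn't suppress them enough. Capping the top with organometallic platinum, polishing at 1 nA and then coating the face gives continuous protection and minimal curtaining. Results differ between labs, so compare that sequence on one grid against sections polished at 1 nA before capping. Use whichever order gives smooth lamellae, and exclude bands that follow the milling direction beyond the wall before you measure texture.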